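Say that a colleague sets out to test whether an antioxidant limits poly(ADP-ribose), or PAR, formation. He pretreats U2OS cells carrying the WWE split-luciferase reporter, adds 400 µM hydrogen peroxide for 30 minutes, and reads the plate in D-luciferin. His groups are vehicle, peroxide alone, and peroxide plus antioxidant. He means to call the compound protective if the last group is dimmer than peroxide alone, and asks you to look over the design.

The peroxide dose is the first thing to change. His interpretation assumes that a stronger oxidative challenge always gives more light. Under these conditions, the signal increases from about 12.5 to 50 µM and is suppressed thereafter. At 400 µM he is roughly eightfold past the top of that range. Peroxide alone may leave little increase to prevent, and an antioxidant that removes some peroxide could even make the wells brighter.

He should run vehicle and twofold peroxide steps from about 3 to 400 µM, divide each reading by vehicle, and select a clearly responding dose short of the maximum. A likely choice is 25 µM.

He also needs matched cells with the nonbinding R163A substitution in the WWE on the N-terminal luciferase fragment. Giving both lines every treatment, including antioxidant alone, can reveal whether the compound dims luminescence independently of PAR. If both lines darken similarly, he should not claim reduced PAR. He should score protection when the compound shrinks the sensor's low-dose rise while the mutant holds steady.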